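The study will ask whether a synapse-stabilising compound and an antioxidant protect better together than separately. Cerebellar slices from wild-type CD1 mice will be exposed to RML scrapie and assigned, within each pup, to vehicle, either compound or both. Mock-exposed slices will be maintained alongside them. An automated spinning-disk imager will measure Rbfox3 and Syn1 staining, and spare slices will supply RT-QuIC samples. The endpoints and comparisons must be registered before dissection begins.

The customary approach is to double the six-week endpoint used for slices overexpressing prion protein, but that would probably compare treatments before any measurable injury exists. Wild-type cultures run at about the pace of the intact mouse. Prion load flattens near eleven weeks, whereas neuronal and synaptic markers decline detectably from about twenty.

The primary endpoint will therefore be day 168, with day 140 secondary. Most replicates will go to these harvests, and smaller samples will be taken on days 28, 56, 84 and 112. Overlap between groups on days 84–112 will not trigger stopping.

Healthy slices can survive the required 24 weeks. Each insert will be allotted 72 mL of its assigned medium plus overage, covering three 1 mL changes a week. A reserve batch will insure against culture failure.

Log10 seeding activity in infected vehicle slices will be fitted to y = M/(1 + exp(−k(t − h))), with time t, maximum M, rate constant k and midpoint h. The plateau date will be h + ln(19)/k, when the curve reaches 95% of M. Protease-resistant prion protein will provide a cross-check, as the two can diverge late. Degeneration will be provisionally expected nine to ten weeks afterwards.

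For each marker, stained area will be averaged across projections of three granule layer fields per slice. Glial markers will not guide harvest decisions, because they give no dependable advance warning.

Analysis will begin by comparing infected vehicle slices with mocks of the same age. If loss is confirmed, the combination will be compared with each single compound and vehicle, with pup as a blocking factor. Otherwise, all protection comparisons will be reported as inconclusive.

The expected onset rests on sparse evidence, and milder loss could precede it. An earlier endpoint will be adopted only if a local pilot demonstrates earlier loss. Another genotype, strain or brain region would require its own schedule.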